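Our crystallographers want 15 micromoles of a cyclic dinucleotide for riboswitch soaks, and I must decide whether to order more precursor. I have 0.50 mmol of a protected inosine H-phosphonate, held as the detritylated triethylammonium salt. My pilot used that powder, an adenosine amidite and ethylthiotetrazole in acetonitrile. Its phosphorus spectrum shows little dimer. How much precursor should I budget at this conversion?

A solution NMR spectrum reports only on dissolved material, and triethylammonium H-phosphonates can be barely soluble in acetonitrile. Your pilot may therefore reflect how little salt dissolved. More activator would not cure that, and budgeting from it could inflate your order.

Repeat the pilot on 0.10 mmol with the usual detritylation treatment, even though there is no DMT to remove. Take up the powder in 1.2 mL dichloromethane, add 18 µL water and 1.2 mL of 6% dichloroacetic acid in dichloromethane, and allow 10 minutes. Your protecting groups must tolerate this. Add 145 µL pyridine, evaporate, and dry down from anhydrous acetonitrile three times. Avoid purification, since the remaining pyridinium dichloroacetate is probably your activator.

Make sure the residue dissolves in about 0.25 mL dry acetonitrile. Add 0.13 mmol amidite in enough acetonitrile to reach 1 mL, with no ethylthiotetrazole. After 10 minutes, look for the triester near 140 ppm.

The gain is not well established. Carry this portion through oxidation, cyclization and deprotection, expecting substantial losses, and base your order on that isolated yield.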